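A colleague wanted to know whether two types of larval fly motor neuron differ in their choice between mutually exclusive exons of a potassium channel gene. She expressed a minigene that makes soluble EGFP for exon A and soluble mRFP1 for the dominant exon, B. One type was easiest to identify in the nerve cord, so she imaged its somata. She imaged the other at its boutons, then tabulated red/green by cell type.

Her table confounds cell type with compartment. Even soluble reporters can favor the dominant exon more strongly in terminals, though the evidence covers only one gene. She should image both compartments in both types and compare like with like. She also needs a construct with the colors exchanged. Within each compartment, B:A is sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. If terminals shift toward B with both constructs, the shift follows the exon. If they shift toward red with both, it follows the color.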